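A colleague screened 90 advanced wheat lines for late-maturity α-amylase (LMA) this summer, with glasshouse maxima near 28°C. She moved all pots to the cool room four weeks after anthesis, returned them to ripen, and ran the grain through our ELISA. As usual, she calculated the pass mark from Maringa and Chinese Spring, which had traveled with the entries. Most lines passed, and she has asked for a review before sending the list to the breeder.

The list should wait, because its pass mark may be too generous. Maringa and Chinese Spring are tall wheats whose 7B (LMA-1) resistance was established without chilling. After a summer shock they can make the enzyme themselves, and susceptible entries then look acceptable beside them. Although warmth alone suppresses LMA in gibberellin-insensitive semi-dwarfs, warmth followed by cooling can amplify it and change the order of lines.

I recommend a rerun along these lines.

1. Above all, add at least two negatives known to stay low after shock, such as Hartog and Janz. Select them from phenotype records or a pilot, since markers and transcript levels cannot identify them.
2. Replicate every control, including tall and semi-dwarf susceptibles, in shocked and unshocked sets. Handle the shocked set exactly like the entries. Maxima of 25–30°C are workable. Begin cooling about 28 days after anthesis, or 30 in winter, and log the temperature drop.
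3. Retain Maringa and Chinese Spring, but exclude them from the calculation. Their unshocked grain shows the assay baseline, and their shocked grain shows the severity of induction.
4. Require the new negatives to remain close to their unshocked readings, with shocked susceptibles clearly above them. Repeat the run if either condition fails.
5. Set that run's pass mark at the mean plus three standard deviations of log optical density from the verified, shocked negatives. This convention needs validating here. Retest tall lines that just miss, because semi-dwarf negatives can be strict.
6. Before dropping a line that fails only in summer, grow it unshocked with 22–23°C days and 15°C nights. This regime tends to agree better with winter rankings and field behavior.

Other laboratories have had mixed results, so she should use the paired sets of tall standards to see whether the problem occurs in our glasshouse.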